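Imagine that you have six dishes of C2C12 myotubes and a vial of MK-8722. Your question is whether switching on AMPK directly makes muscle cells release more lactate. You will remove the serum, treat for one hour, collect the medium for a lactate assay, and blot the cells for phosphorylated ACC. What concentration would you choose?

Most people reach for 10 µM, to be sure something happens. But in this experiment, that dose cuts respiration, with no apparent cell loss to tip you off. Any extra lactate could then come from struggling mitochondria, and you would give AMPK the credit. At 1 µM, respiration holds up. So rule out 10 µM and try 1 µM first, alongside vehicle, 0.1, 0.3 and 2.5 µM, all with identical DMSO. Check oxygen consumption if the dose is in doubt. Then measure lactate at the lowest concentration that phosphorylates ACC strongly with no sign of stress.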